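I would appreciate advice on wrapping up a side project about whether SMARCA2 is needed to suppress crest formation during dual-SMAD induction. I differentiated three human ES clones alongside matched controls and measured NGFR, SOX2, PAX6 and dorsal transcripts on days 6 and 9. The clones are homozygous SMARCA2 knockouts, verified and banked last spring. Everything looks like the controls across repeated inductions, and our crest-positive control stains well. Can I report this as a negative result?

Yes. A negative can mislead when removal of a protein begins alongside induction, because its activity may linger through the early decision. Your clones have lacked SMARCA2 since before banking, so there is no such delay to allow for.

Proceed with the standard comparison. Gate NGFR-positive cells lacking SOX2 and PAX6, compare their frequency and the dorsal transcripts with matched controls, and show each clone with effect sizes and confidence intervals. Report that constitutive SMARCA2 loss caused no detectable shift toward crest under this protocol.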